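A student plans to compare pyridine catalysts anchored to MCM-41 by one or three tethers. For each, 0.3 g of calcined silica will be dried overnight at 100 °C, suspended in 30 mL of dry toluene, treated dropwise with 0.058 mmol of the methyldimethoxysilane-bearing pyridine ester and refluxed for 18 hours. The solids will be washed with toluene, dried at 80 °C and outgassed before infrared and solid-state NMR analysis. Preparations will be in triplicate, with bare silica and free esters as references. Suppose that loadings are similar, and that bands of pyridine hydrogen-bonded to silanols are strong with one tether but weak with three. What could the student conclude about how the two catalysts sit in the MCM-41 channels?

MCM-41 has channels a few nanometres wide, lined with silanols. Methoxysilanes condense with some of these to anchor the catalyst, and the pyridine nitrogen can hydrogen-bond to the rest only if it can reach the wall. The hydrogen-bonded bands therefore report on contact with the surface.

Could 18 hours of reflux destroy the channels? That would require extensive hydrolysis of the silica framework, as happens in hot water or aqueous alkali. Calcined MCM-41 is stable in dry toluene at about 110 °C, and roughly 0.2 mmol of weakly basic pyridine per gram will not change that. The loading is also small beside the few millimoles of silanol per gram, so even three tethers leave plenty of hydrogen-bonding partners.

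With similar loadings, the student can conclude that the singly tethered catalyst is flexible enough to bend over and bind the wall through its nitrogen. Three tethers restrain the ring and hold the nitrogen mostly away from the surface, consistent with it facing into the channel, where it is more available to reactants.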